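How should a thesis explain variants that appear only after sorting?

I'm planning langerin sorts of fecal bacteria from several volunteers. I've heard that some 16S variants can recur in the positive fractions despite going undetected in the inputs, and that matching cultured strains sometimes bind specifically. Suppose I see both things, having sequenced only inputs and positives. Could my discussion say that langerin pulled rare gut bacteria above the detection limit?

Your two fractions will differ in more than lectin selection. The positives will also have met staining reagents and the sorter, and will probably contain fewer cells, so that comparison cannot establish the cause.

You could write: "Selection may have raised rare binding cells, either residents or contaminants, above detection. Alternatively, stray cells or DNA may enter each sort, with the matching strains binding by coincidence."

To narrow it down, sequence equal event numbers from both gates of one stained sample, along with a sample-free blank that is stained and sorted. Concentration in the positive gate makes a variant a priority. Similar levels in both gates make recurrence uninformative about binding, and detection in the blank points to an outside source.

Binding in pure culture, blocked by mannan and separately by EGTA, shows that your strain binds as grown. It doesn't place that species in the sort or in anyone's gut. Report the unscored variant and the strain as separate findings, and present both explanations as possibilities.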